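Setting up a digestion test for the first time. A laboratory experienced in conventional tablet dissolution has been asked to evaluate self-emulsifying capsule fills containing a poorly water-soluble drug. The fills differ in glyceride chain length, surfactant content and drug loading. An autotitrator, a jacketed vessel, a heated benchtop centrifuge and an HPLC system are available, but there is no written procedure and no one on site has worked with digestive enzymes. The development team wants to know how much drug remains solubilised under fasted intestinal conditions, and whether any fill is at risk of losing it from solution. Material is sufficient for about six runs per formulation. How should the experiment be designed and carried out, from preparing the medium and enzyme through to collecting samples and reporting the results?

Use a pH-stat test at pH 6.5 and 37 °C. Allow one pilot, three replicates and two spares per fill, practising on placebo first.

- Prepare buffer containing 2 mM Tris-maleate, 150 mM NaCl and 1.4 mM calcium chloride. For the medium, add 3 mM sodium taurodeoxycholate and 0.75 mM phosphatidylcholine and stir overnight.
- Stir 1 g porcine pancreatin (8 × USP, avoiding the dust) into 5 mL cold buffer for 10 minutes, spin cold and keep the supernatant on ice. Prepare daily from one lot, aiming for about 1,000 tributyrin units per mL of digest.
- Disperse 1 g fill in 36 mL medium for 10 minutes, adjust pH and add 4 mL extract. Titrate with 0.2 M NaOH (0.6 M for medium-chain fills). Run a formulation-free blank too.
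- Take 1 mL just before enzyme and at 5, 15, 30 and 60 minutes, directly onto 5 µL of 1 M 4-bromophenylboronic acid in methanol to stop digestion. Keep the early point, since nearly saturated medium-chain fills can lose drug within minutes, then partly recover. Check the timing for your drug in the pilot.
- Spin immediately at 37 °C and about 20,000 g for 15 minutes. Drug-rich oil can settle just above the pellet, so avoid drawing it up with the aqueous phase. Dilute the aqueous phase, pellet and any oil separately in acetonitrile for HPLC, checking recovery (90 to 110%) against an unspun sample.

Report percentage of dose in each phase and blank-corrected NaOH consumption over time, giving the lowest aqueous value as well as the endpoint. A growing drug pellet flags risk, as do concentrations well above the solubility in digested placebo. Treat this as a ranking, since closed vessels tend to overpredict precipitation.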